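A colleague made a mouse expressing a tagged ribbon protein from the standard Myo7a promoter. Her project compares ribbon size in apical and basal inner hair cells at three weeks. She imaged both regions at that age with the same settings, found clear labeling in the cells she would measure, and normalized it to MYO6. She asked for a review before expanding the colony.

This promoter causes trouble when an experiment needs basal or uniform outer hair cell expression, because it follows only the canonical isoform and basal outer hair cells apparently use another start site. Her measurements are all in inner hair cells, where the canonical isoform predominates and the promoter is strong. Sampling the basal turn does not change that. She has also confirmed expression in the relevant cells at the relevant age. The promoter suits the project, and she should expand the colony as planned.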